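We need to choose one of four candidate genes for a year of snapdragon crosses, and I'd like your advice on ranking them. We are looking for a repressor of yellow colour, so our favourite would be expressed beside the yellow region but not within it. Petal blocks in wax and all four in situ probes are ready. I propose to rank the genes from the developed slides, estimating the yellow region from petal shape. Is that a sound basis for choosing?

Your ranking depends on where the yellow lies in each section, and a wrong estimate from shape could favour the wrong gene. Look for the colour itself before you dewax. On the limited evidence available, snapdragon's water-soluble yellow and magenta pigments can come through embedding visibly, then fade away during dewaxing and in situ processing.

For every probe, cut sections crossing from yellow into neighbouring tissue. Photograph any colour while they are in wax, and log each image against its section. Hybridize normally, then use the paired images to judge whether signal lies mainly inside or outside the visibly yellow region.

A colourless fringe could be pale yellow tissue that has lost its pigment. If the ranking turns on that fringe, bisect a flower at the midline and compare fresh hand sections of one half with sections of the other still in wax. Check colour limits at mirrored positions, allowing for thickness and shrinkage. Then take forward the candidate whose expression most consistently flanks the yellow.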